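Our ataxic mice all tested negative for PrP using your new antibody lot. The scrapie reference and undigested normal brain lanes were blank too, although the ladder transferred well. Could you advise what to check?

Those negatives aren't interpretable yet. Undigested normal brain should give a strong PrP signal, so detection has failed, and overdigestion can't explain it. I'd check these in order:

- The new lot may be weak or need a different dilution. Run duplicate control strips with the old lot or another mouse-reactive antibody, such as 6D11. Confirm the clone too, since 3F4 misses wild-type mouse PrP.
- The secondary may not match the primary's species or isotype. Dot the primary onto nitrocellulose, block and probe with secondary.
- The substrate or HRP may be inactive. Mix a little secondary with substrate and look for light. Keep azide out of HRP buffers.

Keep the membrane, as you can probably reprobe it. If only the new lot fails, send us the comparison and lot number to request a replacement.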